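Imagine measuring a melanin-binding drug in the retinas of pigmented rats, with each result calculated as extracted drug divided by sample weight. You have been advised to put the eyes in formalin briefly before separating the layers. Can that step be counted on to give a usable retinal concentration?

Yes, it yields nearly pigment-free retina and an approximate concentration. With retinal concentration R, RPE-choroid concentration P and contaminating mass fraction f, the reading is (1 − f)R + fP. If P = 100R, then f = 0.01 gives about 2R. Fixation brings f near zero but can lower concentrations, halving some posterior values in albino rats.

Estimate that bias for each drug and strain using whole posterior segments from fixed and fresh fellow eyes. Then fix study eyes in 10% neutral buffered formalin for 90 minutes, isolate the retina, and report its concentration with the bias.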